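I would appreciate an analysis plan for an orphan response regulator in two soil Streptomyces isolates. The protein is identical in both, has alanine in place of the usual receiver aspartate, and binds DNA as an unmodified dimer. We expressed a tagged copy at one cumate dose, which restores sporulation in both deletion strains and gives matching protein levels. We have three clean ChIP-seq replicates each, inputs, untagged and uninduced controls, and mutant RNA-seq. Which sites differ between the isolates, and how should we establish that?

A quick overlap of the peak lists would mislabel sites that fall just below the cutoff in one isolate, and would lump missing genes together with lost binding. You can resolve both problems with your existing data.

With many response regulators, there would be a further concern. Phosphorylation can differ about fivefold at equal abundance and obscure sites in either strain, which calls for low and high induction in each, alongside Phos-tag measurements. Your protein lacks the acceptor aspartate and binds without modification, so that cause is absent. One dose at matched abundance is appropriate.

1. Map each library to its own isolate's genome. Check that depth and replicate agreement are comparable, and calculate enrichment over input.
2. Remove artifacts seen in the untagged samples. Use the uninduced samples to assess background and leaky expression.
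3. Call peaks under one set of criteria, for example greater than fourfold enrichment with an irreproducible discovery rate under 0.05.
4. Align the genomes and pair corresponding sites. Label those passing in both isolates as shared, and list sites on DNA unique to one isolate separately.
5. Plot paired enrichment values, with promoter and non-promoter sites marked differently. This is more informative than the number of peaks in each isolate.
6. Revisit every apparent absence with a more permissive enrichment threshold. Describe a reproducible small peak as weaker binding.
7. Inspect the remaining candidates for motif substitutions, insertions or other promoter changes. Where the DNA is identical, report the difference as unexplained.
8. Compare the candidates with your mutant RNA-seq. Reserve the term direct target for bound genes whose expression also changes, which may be a minority.

Reports on how regulators behave across strains are mixed, so check the differences that matter most by ChIP-qPCR in fresh cultures, confirming that protein levels still match. You do not need a second induction series or a kinase mutant for this comparison.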